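When assigning 3-O-sulfated tetrasaccharides in a heparinase digest, it is natural to read resistance to Δ4,5-glycuronidase as evidence of a 2-O-sulfate on the terminal unsaturated uronic acid, since that sulfate blocks the enzyme. Yet in sulfanilic-tagged digests of bovine mucosal heparin, most of the fully N-sulfated species with a free 2-OH also resist 20 milliunits of glycuronidase for 24 hours at room temperature. This happens after digestion with heparinase II or heparinases I, II and III together, and even when another tetrasaccharide in the mixture is cleaved completely.

A missing 6-O-sulfate on the neighboring glucosamine may explain some failures, but this isn't proven, and interference from the tag could also contribute. Neither the tag nor a 3-O-sulfate always prevents cleavage. Some tetrasaccharides assigned a neighboring 6-O-sulfate also appear to resist, for unknown reasons.

Assign the terminal 2-position with Δ4,5 2-O-sulfatase. Dilute 100 µL of tagged digest three- to fivefold in 5 mM sodium phosphate, pH 7.0, add 20 milliunits of sulfatase, and incubate for 24 hours at room temperature. Compare with untreated digest by LC-MS. A 2-O-sulfated peak shrinks while a product 80 Da lighter grows, often adding to an existing peak that may itself resist glycuronidase. Expect roughly half of the glycuronidase-resistant tetrasaccharide peaks in a three-enzyme digest, and about a quarter in a heparinase II digest, to show no terminal 2-O-sulfate.

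The ultraviolet spectrum of untagged material provides a useful, though less certain, cross-check. Terminal 2-O-sulfation shifts the maximum near 232 nm about 2 nm toward shorter wavelengths.

Glycuronidase cleavage, when it occurs, still indicates a free 2-OH. The frequent unexpected resistance does not extend to tagged hexasaccharides, where the enzyme remains a useful probe. Don't assume that N-acetylated, untagged or purified tetrasaccharides, those lacking a 3-O-sulfate, or those from other heparins escape the problem, or that more enzyme, a longer incubation or another enzyme source solves it. Start with sulfatase in those cases too.

To check your material, run untreated, glycuronidase-treated and sulfatase-treated aliquots under the conditions above. Confirm that glycuronidase removes the digest's own 3-O-sulfated tetrasaccharide ΔIIs-IIsglu and that sulfatase converts its 2-O-sulfated counterpart, ΔIs-IIsglu. When a tetrasaccharide resists both active enzymes, assign it a probable free 2-OH, and do not call it 2-O-sulfated on the strength of glycuronidase resistance.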